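On a stained section of embryonic mouse brain, you may see macrophages apparently floating in a fluid cavity. In life, most of them cling to its wall. With no surrounding tissue to restrain them, they shift during preparation, possibly in the rinses, and you misjudge where they live.

Or take a droplet of ionic liquid on a carbon-coated plate. Its shape should tell you how the liquid wets carbon. But enough liquid can lift the coating, so that the droplet rests on bare plate. In each case a weak attachment has failed between preparation and observation, and we describe the aftermath.

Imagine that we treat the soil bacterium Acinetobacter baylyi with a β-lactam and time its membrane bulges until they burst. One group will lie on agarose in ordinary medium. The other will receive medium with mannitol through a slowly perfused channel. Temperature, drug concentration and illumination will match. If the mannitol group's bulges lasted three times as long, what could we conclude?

Notice that only one group has liquid streaming past an exposed, delicately joined structure. The bulge is our macrophage, and its parent cell is the cavity wall. In cephalexin-treated E. coli, flow can separate the two, and the freed bulge no longer undergoes the growth that would burst it. For Acinetobacter that is a suspicion, but enough to stop us crediting mannitol. We could say only that bulges last longer under the combined conditions.

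Gentle perfusion alone can stretch measured lifetimes, probably in part through such separation. So repeat the experiment against a mannitol-free channel, keeping the device, rate, drug and medium switch identical. Take a frame every two seconds, and count a visible gap or independent movement as detachment, a distinct outcome. State how often it occurs in each channel, and compare lifetimes both with those bulges and without them.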